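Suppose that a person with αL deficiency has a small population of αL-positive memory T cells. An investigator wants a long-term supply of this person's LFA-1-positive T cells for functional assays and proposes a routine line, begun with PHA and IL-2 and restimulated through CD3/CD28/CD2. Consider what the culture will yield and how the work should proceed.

**1. What will staining of the line show?**

It will show no detectable surface LFA-1, so reversion must be sought by staining and sequencing uncultured cells. Deficient T cells grow normally with CD3/CD28. Natural revertants appear unable to proliferate with that stimulus or PHA, though support for this is slight.

**2. What should the investigator do?**

Label unsorted PBMCs with a division dye and stimulate for five days, staining αL only on a starting aliquot and at harvest. Compare positive and negative cells within each T cell subset. If the positives divide, try sorting them and adding feeders or cytokines. For an expandable supply, the first choice is to repair *ITGAL* in the deficient line with CRISPR-Cas9 and a donor template.

**3. Are these measures certain to succeed?**

No. Whether feeders or cytokines can sustain revertants is unknown. Correction does yield expandable cells, with roughly 20–30% positive after four days, but they may not behave like natural revertants. The investigator should make corrected cells for the functional assays and describe the reversion from uncultured ones.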